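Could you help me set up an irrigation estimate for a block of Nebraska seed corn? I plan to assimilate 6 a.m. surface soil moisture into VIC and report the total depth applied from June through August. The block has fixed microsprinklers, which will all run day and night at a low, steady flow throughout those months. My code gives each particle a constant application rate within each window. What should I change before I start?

You can keep that setup. A constant rate causes trouble when water really arrives in pulses. In VIC simulations of Nebraska cropland observed at 6 a.m., treating morning or twice-weekly watering as continuous adds roughly a third to a half to seasonal totals. Results differ between labs, so for a pulsed field you would check by running equal water on each schedule in your model. Your microsprinklers, however, run steadily around the clock, so your particles already have the true schedule. Run the assimilation with constant rates and sum the estimates over the summer.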